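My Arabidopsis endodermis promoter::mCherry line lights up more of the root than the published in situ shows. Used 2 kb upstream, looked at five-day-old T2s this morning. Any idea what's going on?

My best bet is that the 2 kb fragment lacks some of the gene's regulation, or that mCherry is outlasting the transcript. Where the extra signal sits should tell you which.

If it's in neighbouring layers, suspect missing elements in introns, downstream sequence or further upstream. Free mCherry can also move between cells in the tip, giving a gradient away from the endodermis. Even ER-targeted mCherry can yield some free protein, so if yours has that tag, check whether the dim cells have filled nuclei instead of an ER ring around a dark one. If the signal stays in the endodermis but extends further shootward, stable protein is likelier, and in situs often miss weak expression anyway. Carryover from the shared initials can also label young cortex cells.

First, image five or more independent lines beside Col-0 at identical settings, without propidium iodide, which overlaps with mCherry. Signal in Col-0 is background. One odd line suggests an insertion or copy number effect, so choose others segregating 3:1. Set exposure so the endodermis isn't saturated, and use confocal sections, since widefield blur makes everything look broader.

If the lines agree, rebuild with ER-retained CFP or YFP, or a nuclear triple fluorophore, to limit movement, and try 3 to 5 kb upstream plus the gene's introns and downstream region. Check for a nearby 35S promoter driving your selection marker, as it can cause ectopic expression. Before cloning, look at a root single-cell atlas, since your reporter may be right. Fluorescent in situ hybridization can settle any remaining disagreement.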